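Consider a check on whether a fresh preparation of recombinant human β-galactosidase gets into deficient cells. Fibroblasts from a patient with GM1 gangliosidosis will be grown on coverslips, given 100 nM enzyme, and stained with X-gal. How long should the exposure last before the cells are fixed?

Most people would fix after about 3 hours. To test that choice, note that blue product requires enough active enzyme inside a cell. The wait must therefore cover travel to the cell plus accumulation to a visible level.

For hippocampal neurons in knockout mice given one ventricular dose, images alone suggest that this total is about two days. Here the medium bathes the cells directly, leaving only accumulation, and at 100 nM patient fibroblasts stain within 3 hours. Wash, fix and stain at 3 hours, beside untreated coverslips.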